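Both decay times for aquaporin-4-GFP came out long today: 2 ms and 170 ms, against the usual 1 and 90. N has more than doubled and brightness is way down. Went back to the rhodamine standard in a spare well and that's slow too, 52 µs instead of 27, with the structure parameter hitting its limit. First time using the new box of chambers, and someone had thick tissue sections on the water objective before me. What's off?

My bet is that the correction collar was left set for the tissue sections. The dye and both cell components slowed about twofold, so your detection volume has grown, which also explains the higher N and lower brightness.

Work through these with rhodamine, focused about 20 µm above the glass:

1. Clean the objective and add fresh, bubble-free water, since the slides may have left mounting medium or oil. Set the collar to your chamber's bottom thickness, then adjust for maximum counts per molecule.
2. Check the new box. You want #1.5 or #1.5H glass, about 0.17 mm thick. A different thickness shifts the collar optimum, and thick plastic may be beyond correction. Comparing with an old chamber or a known coverslip will settle this. Make sure the chamber sits flat, too.
3. If the dye is still slow on known glass, check that the pinhole is back at 1 Airy unit, realign it, and reload your usual beam path. If that fails, ask the facility to check laser alignment and beam expansion.

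You're ready when the dye returns to about 27 µs with its usual brightness and a structure parameter around 5 to 7. Repeat today's cells, because a distorted volume can't be reliably rescaled. Logging dye brightness at the start of each session will catch this early next time.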